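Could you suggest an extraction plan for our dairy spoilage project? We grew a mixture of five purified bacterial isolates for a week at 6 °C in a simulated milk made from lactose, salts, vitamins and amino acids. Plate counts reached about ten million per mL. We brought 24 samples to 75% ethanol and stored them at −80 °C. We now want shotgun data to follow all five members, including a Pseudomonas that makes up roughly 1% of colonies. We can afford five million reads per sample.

Use ordinary total DNA extraction.

With milk from an animal, host DNA typically takes over 95% of reads and can hide scarce bacteria. There I would begin with selective host lysis, which can work even after ethanol storage. Your medium, however, was assembled from chemicals and inoculated with purified isolates. It contains no animal cells, so depletion would add cost and possible bias with nothing to remove.

Thaw and mix each sample, pellet 4 mL at 16,000 × g, and remove the ethanol thoroughly. Resuspend the pellet, extract with a standard bead-beating kit, and prepare your usual libraries. Carry a blank through the same steps, since reagents can contribute Pseudomonadaceae DNA. Then map the reads to genomes of your five members.

Expected target reads equal target reads per million multiplied by depth in millions. If Pseudomonas supplies 1% of the DNA, that is 10,000 × 5, or 50,000 reads. Colony share only approximates DNA share, but this leaves ample room to track its abundance.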